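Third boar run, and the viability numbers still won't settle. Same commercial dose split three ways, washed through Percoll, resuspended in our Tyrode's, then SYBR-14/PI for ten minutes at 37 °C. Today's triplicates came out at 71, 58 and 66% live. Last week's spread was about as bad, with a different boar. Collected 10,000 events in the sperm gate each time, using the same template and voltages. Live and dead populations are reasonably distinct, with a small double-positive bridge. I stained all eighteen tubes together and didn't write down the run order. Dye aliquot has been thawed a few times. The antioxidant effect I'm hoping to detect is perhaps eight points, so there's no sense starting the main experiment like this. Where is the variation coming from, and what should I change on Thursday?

My best bet is unequal time in the dye. With eighteen tubes stained together, the last may wait half an hour longer than the first, and washed boar sperm deteriorate quickly, especially in Tyrode's containing bicarbonate. Counting error at 10,000 events is only about half a point.

Your FCS files should contain acquisition times, so plot percent live against time for all three runs. A downward trend would support this. If there is none, suspect the separate Percoll washes, since differences in pellet recovery change the proportion of live cells.

For Thursday:

1. Stagger staining about two minutes apart so that each tube is read after exactly ten minutes. Randomize and record the order.
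2. Wash three portions separately and stain each in triplicate. Differences between portions implicate the wash, while differences within them implicate staining or acquisition. Reread one tube 15 and 30 minutes later to measure drift.
3. Standardize pellet recovery, recount, and adjust to equal concentrations. Mix gently before sampling and acquisition.
4. Keep tubes and buffers at a consistent temperature. Unless you need capacitation, use HEPES-buffered Tyrode's without bicarbonate, with 0.1% PVA or, if sperm stay single, 3 mg/mL BSA.
5. Check motility and clumping under the microscope. Bicarbonate, calcium and albumin encourage motile sperm to agglutinate and be gated out, which may add to your spread. Suspect this if you see clumps and percent live falls well below percent motile. If you need that medium, try a fixable viability dye, fix, then disperse with Triton X-100 and Accumax, validating against motility for boar.
6. Use a fresh dye aliquot, typically at 100 nM SYBR-14 and 12 µM PI final. Thawing is unlikely to explain differences within a run, but is easy to eliminate.
7. Treat the bridge consistently as non-live and record it separately, as growth over time suggests dying cells.

Aim for replicates within two or three points. If the wash is responsible, pool the washed sperm before dividing them among treatments, or use a simple gentle wash if you don't need Percoll selection. In the main experiment, pair control and antioxidant within each ejaculate, and use the variation in those paired differences to decide how many boars you need.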